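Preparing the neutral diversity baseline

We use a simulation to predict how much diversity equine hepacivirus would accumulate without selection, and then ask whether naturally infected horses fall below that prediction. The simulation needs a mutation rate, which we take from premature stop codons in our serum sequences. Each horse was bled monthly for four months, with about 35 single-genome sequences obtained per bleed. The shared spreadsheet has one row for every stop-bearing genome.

The same horses were bled repeatedly, so one persistent defective lineage can fill several rows. Counting rows inflates predicted diversity and can mimic purifying selection.

1. Screen for host editing and analyse affected sites separately. They mutate repeatedly, so merging their stops requires evidence of common descent.
2. Elsewhere, pool each horse's bleeds and count identical stops once per founder lineage, because chance recurrence is negligible at this depth.
3. Give the simulation μ = 3N/T and its Poisson limits. N counts events, and T counts possible stop-creating substitutions across all genomes, since each could have mutated.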